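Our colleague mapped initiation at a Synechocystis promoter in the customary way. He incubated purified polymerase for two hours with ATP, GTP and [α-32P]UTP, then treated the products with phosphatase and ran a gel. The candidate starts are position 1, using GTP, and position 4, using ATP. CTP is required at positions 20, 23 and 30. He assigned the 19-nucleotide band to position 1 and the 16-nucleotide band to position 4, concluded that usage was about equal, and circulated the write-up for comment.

He should replace "about equal" with "between zero and about half upstream" until he has tested the longer band with [γ-32P]ATP. His reading assumes that every polymerase halts at position 20. Impure stocks or misincorporation can let downstream chains continue to 23, producing an equally crisp 19-mer. The revision needs five things.

First, he should tabulate every stop position minus every start position. The upstream series is 19, 22 and 29, and the downstream series is 16, 19 and 26.

Second, the gel needs a complete reaction for comparison. Short bands unchanged by CTP suggest abortive synthesis. Products beyond 19 nucleotides in its absence demonstrate a leak, but a leak can exist without them.

Third, and most important, he should run separate [γ-32P]ATP and [γ-32P]GTP reactions and drop the phosphatase step, which would erase these 5′ labels. An inactive-polymerase control is needed because kinases can also transfer them. An ATP-labeled 19-mer establishes downstream read-through, whereas a GTP-labeled one leaves open that the band is mixed. Absent GTP signal calls for caution, since that start could need cellular factors or so much GTP that the label becomes undetectable.

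Fourth, he should redo the calculation, keeping conditions identical between labeling schemes. Let r be the 19-mer to 16-mer ratio with γ-labeled ATP, and let S be the body-labeled 16-mer signal divided by its number of labeled phosphates. Downstream output is D = S(1 + r). Upstream output is U = (body-labeled 19-mer signal − rSn)/m, where the downstream and upstream 19-mers contain n and m labeled phosphates, respectively. The upstream fraction is U/(U + D), as long as turnover is comparable and hardly any chains go farther.

Fifth, he should see whether the 19-mer loses share with a shorter incubation or repurified nucleotides, as read-through would predict. There is no established leak rate that he can borrow in place of these measurements.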